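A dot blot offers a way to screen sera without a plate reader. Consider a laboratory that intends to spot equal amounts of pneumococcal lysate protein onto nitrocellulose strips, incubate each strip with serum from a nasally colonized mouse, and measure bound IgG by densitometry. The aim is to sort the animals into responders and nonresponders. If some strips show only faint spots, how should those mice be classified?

Classification should wait until the source of the lysate has been considered. In ELISA, sera from colonized mice generally react weakly with lysate of mid-log broth cultures and more strongly with biofilm lysate, provided the strain is a good biofilm former. Loading equal protein does not equalize individual antigens. A dot blot likewise detects antibody only to what has been spotted, so the ELISA finding is reason to check both preparations on the membrane.

Assess the strain by crystal violet staining, and include a strong biofilm former such as TIGR4 if it stains poorly. Grow biofilms on polystyrene in Todd-Hewitt broth with yeast extract for 24 hours at 37°C in 5% CO₂, then wash twice and collect the adherent cells. Harvest broth cells separately at an optical density of 0.3–0.5. Lyse both with the same detergent treatment and spot equal protein side by side.

Titrate a few sera alongside serum from an uncolonized mouse. If the biofilm spots stand further above that control, the preparation matters. Put both spots on every strip, and read both before calling any animal a nonresponder.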